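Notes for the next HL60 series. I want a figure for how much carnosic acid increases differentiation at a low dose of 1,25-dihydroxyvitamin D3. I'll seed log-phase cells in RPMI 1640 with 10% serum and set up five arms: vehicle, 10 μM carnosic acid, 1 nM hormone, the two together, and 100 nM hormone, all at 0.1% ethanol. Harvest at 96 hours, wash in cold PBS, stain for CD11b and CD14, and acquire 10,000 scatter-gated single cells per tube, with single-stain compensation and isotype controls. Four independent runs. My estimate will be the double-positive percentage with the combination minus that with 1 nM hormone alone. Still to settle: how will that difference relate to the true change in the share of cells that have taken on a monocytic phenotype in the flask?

The difference should closely track the true change, in percentage points, at 96 hours. CD11b with CD14 identifies the monocytic phenotype, and both arms share the same solvent, handling and gating. Any extra background from treatment would appear in each arm's isotype control and be allowed for in the gates. Differentiating cells could be undercounted if many stuck to the flask, but vitamin D-treated HL60 cells adhere only loosely, so ordinary resuspension recovers them. Counting error on the difference is below roughly one percentage point, so variation between runs will dominate. I'll report the mean of the four paired differences with its confidence interval, alongside the effect of carnosic acid alone.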